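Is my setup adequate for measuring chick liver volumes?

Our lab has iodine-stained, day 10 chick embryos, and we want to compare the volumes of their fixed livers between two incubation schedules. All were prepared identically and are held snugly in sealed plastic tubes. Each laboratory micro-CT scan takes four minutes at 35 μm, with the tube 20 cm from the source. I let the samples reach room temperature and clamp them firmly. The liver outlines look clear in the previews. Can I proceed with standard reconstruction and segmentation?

Yes, go ahead with the mount you have. Extra protection becomes worthwhile when delicate tissue spends hours close to the source for submicron imaging. Radiant heat can then blur and deform layers one cell thick, beyond anything realignment can fix. For that work, you would wrap the tube in layers of reflective Mylar and support the specimen in cocoa butter, which looks uniform even near 0.5 μm although it is crystalline.

Your embryos spend four minutes at a distance of 20 cm, and you are outlining a whole organ at 35 μm. That prolonged, close exposure is absent, so there is no reason to add film or re-embed them.

Reconstruct all scans with the same settings, look for doubled edges that would indicate slipping, and apply routine drift correction if needed. Segment each liver by a consistent rule, reviewing the borders where it touches other organs. Multiply the voxel count by the voxel volume, (0.035 mm)³, and compare the groups. Report these as volumes after fixation and staining, since preparation can shrink tissue.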